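**TLR agonists can suppress T cells in culture**

CpG1826 (TLR9) and CL097 (TLR7), left at 1 μg/ml in co-cultures of mouse GM-CSF bone marrow dendritic cells and OT-II CD4 T cells, suppress antigen-driven proliferation. With ovalbumin protein, expect essentially none at day four. Yet CpG boosts expansion in mice, so a standard proliferation screen could discard a working adjuvant.

The cultures produce nitric oxide (NO) and prostaglandin E2 (PGE2). At the doses below, inhibiting NO synthase barely helps, inhibiting cyclooxygenase helps modestly, and inhibiting both restores much more proliferation. NO and PGE2 probably each suppress when the other is blocked, although the NO synthase inhibitor may simply be underdosed.

**Compare agonists with and without inhibitors**

1. Culture 1×10^5 dendritic cells with 5×10^5 CFSE-labelled OT-II cells and 25 μg/ml ovalbumin, with and without each agonist.
2. Split each condition into four arms: solvent, 40 μM L-NMMA (NO synthase inhibitor), 10 μM indomethacin (cyclooxygenase inhibitor), and both.
3. Add an uninhibited series with 0.1 μM ovalbumin peptide replacing protein. This separates the agonists, with CL097 suppressing more.
4. On day four, measure CFSE dilution, live counts, nitrite and PGE2.
5. Compare each agonist with antigen alone in the same arm, because the inhibitors also raise that baseline.

**Rescue may misrank adjuvants**

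In two-week cultures starting with 5×10^3 T cells, indomethacin alone improves expansion, and the inhibitors synergise only with CL097, the weaker adjuvant in mice. CL097's stronger uninhibited suppression and higher nitrite and PGE2 match that weakness, but are not established predictors.

**Check before dropping an inhibitor or changing systems**

The suppression is not established for other agonists, other dendritic cells, human cells, CD8 cells or agonist washout.

Add a fifth arm, titrating an inducible NO synthase inhibitor until nitrite reaches background while PGE2 stays high and antigen-only proliferation is unimpaired. If the agonist does not suppress in solvent, omit inhibitors. If the fifth arm restores most proliferation while 40 μM L-NMMA leaves residual nitrite, L-NMMA was underdosed, so use full NO blockade alone. If only the pair rescues well, NO alone does not explain the suppression, so keep both. If nothing rescues, rely on mice.

**Choosing the adjuvant**

Uninhibited cultures remain right for detecting four-day priming without agonists, and for measuring net suppression or mediator output. In mice, neither systemic indomethacin nor aminoguanidine (NO synthase inhibitor) improves expansion with these agonists.

Report inhibited and uninhibited cultures together. One workable follow-up is immunising OT-II cell recipients with 25 μg ovalbumin and 20 μg agonist in incomplete Freund's adjuvant, without inhibitors. Other regimens may rank agonists differently. Choose on day-eleven splenic OT-II counts, since day-four lymph node proliferation does not separate these agonists.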